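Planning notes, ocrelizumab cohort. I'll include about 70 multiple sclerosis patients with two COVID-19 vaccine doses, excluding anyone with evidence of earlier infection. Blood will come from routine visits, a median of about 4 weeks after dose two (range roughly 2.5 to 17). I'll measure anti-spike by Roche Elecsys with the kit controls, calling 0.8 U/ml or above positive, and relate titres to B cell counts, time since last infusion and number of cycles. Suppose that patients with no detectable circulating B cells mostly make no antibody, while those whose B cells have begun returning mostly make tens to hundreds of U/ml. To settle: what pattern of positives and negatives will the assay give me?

I'll follow the antibody from its source to the tube. In a patient whose B cells are returning, vaccination produces plasma cells, which lack CD20 and keep secreting even if another infusion follows. By two and a half weeks after dose two, their IgG should be near its peak. It then circulates with a half-life of about three weeks, partly replenished, and is stable through ordinary serum handling. In a patient with no responding B cells, little is made however long I wait.

Could my sampling range decide who is positive? The longest gap after the peak is about 14 weeks. If production stopped completely, that would give roughly a 25-fold fall, taking 100 U/ml to 4 and 20 U/ml to about the 0.8 cutoff. That is the worst case, applied to my latest sample. Half my samples come within about four weeks, secretion continues, and this assay favours the higher-affinity antibody that develops with time. Timing could blur the titres and flip an occasional weak responder, but it is very unlikely to create or erase the split.

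I also wonder whether the B cell count reflects what the vaccine encountered. A patient could respond, receive an infusion and then appear depleted at sampling, or repopulate only after the vaccine antigen has gone. With six-monthly dosing and mostly early samples, that should affect a minority, whom I can identify from the dates. I'll use the count nearest vaccination where I have it.

So I expect the assay to show the underlying pattern. Patients without detectable B cells will mostly fall below 0.8 U/ml, with a few weak positives, and those with returning B cells will mostly be clearly positive at tens to hundreds of U/ml. Positivity should become more common with a longer interval between infusion and vaccination, while any effect of cycle number is not settled by these assumptions.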